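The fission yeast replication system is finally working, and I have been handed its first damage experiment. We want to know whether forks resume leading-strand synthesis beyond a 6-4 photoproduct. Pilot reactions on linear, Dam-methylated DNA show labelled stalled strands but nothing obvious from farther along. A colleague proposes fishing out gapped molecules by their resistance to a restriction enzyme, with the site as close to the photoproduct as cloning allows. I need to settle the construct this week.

Placing the site close sounds sensible because it preserves short gaps. However, lagging-strand daughters can escape cleavage about 20 nt out, and a rare restart product could be buried among them. Re-priming gaps can be longer than 85 nt, so I can afford to cut farther away.

I'll order three different unique sites, spaced from 20 to 85 nt, with several kilobases beyond them. After labelling without ligase, I'll cut near the origin, isolate full-length DNA and split it. Every portion gets DpnI, together with the first enzyme, the first two, or all three.

The nascent strands will tell me what survived, so each digest needs native separation followed by a denaturing dimension. I'll accept the smallest window that loses the Okazaki smear and keeps distinct stalled and restart strands. Both should require the lesion and origin firing. Showing duplex DNA far downstream would not exclude lagging-strand daughters.

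These distances have only qualitative support from one system, and our primase might restart closer. Whatever I recover is a minimum, and an empty lane won't rule out short gaps.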